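Putting a deleted gene back into Leishmania is meant to test whether it restores the parasite's development in sand flies. I note that a construct can make protein in a flask but none detectable in the insect, and nobody knows why. Passing inspection in one setting doesn't guarantee performance in the one that counts.

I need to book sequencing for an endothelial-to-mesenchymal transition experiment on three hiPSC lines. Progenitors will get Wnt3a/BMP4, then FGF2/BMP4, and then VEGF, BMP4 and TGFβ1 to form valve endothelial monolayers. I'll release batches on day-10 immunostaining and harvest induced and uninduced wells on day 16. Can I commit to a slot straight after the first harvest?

That schedule treats an inspection as a forecast. Day 10 is my flask, and day 16 my insect. Even with little ACTA2 initially, these cells can slide into a mesenchymal state, with BMP4 and TGFβ1 the likely culprits. I might sequence two converted groups and miss responsive genes.

Since other labs report differing lifetimes for the endothelial state, I'll schedule a sixteen-day trial of each line first. I'll drop both factors from specification, using E6 with 100 ng/mL VEGF from day 4 and throughout in controls. I'll book once uninduced day-16 wells match day-10 wells in shape, PECAM1 and nuclear NFATC1.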